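Dear student,

Many procedures reward extra force only up to a point, after which they return less of what you wanted.

Lung organoids, which are miniature cultured tissues, offer one example. Removing growth signals while adding a differentiating drug gives strong markers of gas-exchanging cells, but can leave sickly clumps that resist separation into live cells. Nobody knows why. Keeping the growth signals appears to give more workable cultures.

Bacterial mating offers another, with a known cause. If you flood recipients with donors carrying an editing plasmid, and nothing limits repeat encounters, recipients can die and edited colonies dwindle. In each case, effort spent on conversion undermines the harvest. That brings me to your project.

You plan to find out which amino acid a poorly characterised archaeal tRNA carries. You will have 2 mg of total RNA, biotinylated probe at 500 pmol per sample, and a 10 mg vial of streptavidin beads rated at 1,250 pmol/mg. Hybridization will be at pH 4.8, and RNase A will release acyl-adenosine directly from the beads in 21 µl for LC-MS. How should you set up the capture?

Capture is easy to overdo, and it too is followed by a harvest. Pouring in beads would be your flood of donors or your harsh medium, and the released molecules are your surviving cells. The resemblance is only one of pattern, but it warns that you could catch the tRNA well, detect nothing, and call it uncharged.

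For small on-bead digests, the limited evidence is that twice the necessary beads can lose over half the signal, probably because the RNase works less well. Multiply your probe amount by 1.25 and divide by the capacity, giving 0.5 mg. With 250 µg of RNA per tube, try that alongside 0.25 and 1 mg, and retain the smallest pellet that gives about the highest signal. Should the peak be faint, keep that pellet and go to 500 µg of RNA.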